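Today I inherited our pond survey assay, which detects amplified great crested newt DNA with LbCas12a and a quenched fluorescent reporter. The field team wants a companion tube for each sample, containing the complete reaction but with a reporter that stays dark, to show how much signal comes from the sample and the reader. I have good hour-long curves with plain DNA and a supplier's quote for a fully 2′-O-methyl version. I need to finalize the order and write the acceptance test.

What does this tube need to do? It has to stay dark when newt DNA is present, which is exactly when Cas12a is attacking nearby single strands.

That makes the quoted reporter a poor choice. Activated LbCas12a still cuts fully 2′-O-methyl strands, and switching to phosphorothioate throughout won't stop it. Either should give a smaller rise than DNA, but the team would count that rise as background or blame dirty pond samples. I can't apply a stock correction, because there is no established leak rate.

I'll order locked nucleic acid (LNA) at every nucleotide, with our usual labels. A mixed LNA and DNA strand would cost less, but it would only slow the enzyme or shift where it cuts. A poor design could be about half gone in a couple of hours.

My acceptance test will go like this.

1. I'll activate the enzyme strongly, using 50 nM LbCas12a, 50 nM guide and 20 nM newt target at 37 °C.
2. I'll read candidate and plain DNA reporters in separate wells at 200 nM, each with and without target. Two hours will comfortably outlast our assay.
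3. I'll calculate the cleaved fraction as (F − F0)/(Fmax − F0). F is the reading with target, F0 is the same reporter without it, and Fmax comes from equimolar, fully digested DNA reporter with matching labels. To pass, the candidate must stay within noise of zero while DNA climbs strongly.
4. I'll run a time course with 500 nM reporter, stopping aliquots at 65 °C for 10 minutes. On a 20 percent polyacrylamide, 8 M urea gel, the full-length band must persist with nothing shorter appearing.

Support for this choice is thin, and not every lab sees the same protection. I'll repeat the test in our actual pond preparations before sending any tubes out.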